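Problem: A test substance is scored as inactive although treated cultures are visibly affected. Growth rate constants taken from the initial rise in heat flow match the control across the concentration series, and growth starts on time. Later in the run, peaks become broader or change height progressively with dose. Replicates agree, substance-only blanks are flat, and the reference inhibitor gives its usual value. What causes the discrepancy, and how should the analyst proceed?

The discrepancy comes from the choice of endpoint. The initial rate constant describes only early exponential growth, whereas this substance shows its effect later. It may accumulate slowly, need metabolic conversion, or affect pathways used only after oxygen or the first substrate runs out. Opposing changes in maximal rate and apparent nutrient affinity can also cancel in the initial rate. The replicates, blanks and reference inhibitor make a technical fault unlikely.

The analyst should proceed as follows.

1. Plot heat flow P against cumulative heat H to remove delays, and split the curves into phases at peaks and shoulders. Fit each to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is heat at nutrient exhaustion. Compare maximal rate (r0) and apparent affinity (lower as Hf rises) with the control. The model may not suit every culture, so if fits are poor or unstable, use peak height, timing and width, and cumulative heat at a fixed time.
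2. Compare total heat once the traces return to baseline. Unchanged heat with broader peaks suggests slower use of the same substrate, while less heat suggests incomplete use. Higher heat per unit of biomass suggests energy wastage, such as uncoupling.
3. Fit the most suitable measure against concentration, naming the phase and quantity, and reporting an EC50 only if the data span the half-maximal effect. Otherwise, give the lowest concentration with a clear effect.
4. Confirm in an independent run with that endpoint chosen beforehand, adding final optical density or viable counts. Pre-exposing the cells helps distinguish slow action, which should then appear earlier, from an effect tied to growth phase.

The substance should be reported as having no effect on initial growth rate but a concentration-dependent effect on later metabolism.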